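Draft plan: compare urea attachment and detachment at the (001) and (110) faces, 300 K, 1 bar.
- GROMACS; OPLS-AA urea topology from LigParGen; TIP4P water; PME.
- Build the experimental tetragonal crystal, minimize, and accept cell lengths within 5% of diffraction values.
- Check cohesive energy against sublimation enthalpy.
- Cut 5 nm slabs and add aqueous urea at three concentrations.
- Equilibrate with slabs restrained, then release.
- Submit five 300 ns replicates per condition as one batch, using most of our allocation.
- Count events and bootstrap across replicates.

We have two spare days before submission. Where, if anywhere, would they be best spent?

The cell lengths and cohesive energy test a dry crystal, and the first tests it without thermal motion. Production involves a warm, unrestrained slab in water, where attachment and detachment depend on the balance between urea-urea and urea-water interactions. Nothing in the plan tests that balance. LigParGen parameters were not fitted to reproduce urea's solubility in TIP4P, and an error of just 2.5 kJ/mol in dissolution free energy changes the saturation activity by a factor of about 2.7. An error that size could easily pass the sublimation comparison.

All three concentrations could therefore be undersaturated for the model, even if they bracket experimental saturation. A 5 nm slab might then roughen or dissolve early in a 300 ns run, leaving counts that no longer describe either named face. The restraints would hide this throughout equilibration, and submitting everything together would commit the allocation before you saw it. Dissolution could also raise the concentration in a small box enough to erase the intended differences between conditions.

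Other uses of the time look less valuable. Five replicates give a rough bootstrap, but they are the right unit to resample. The faces expose different molecular orientations, so one event definition could count rattling differently on each, but that can be revised on saved trajectories. Tightening the 5% cell tolerance would still say little about stability in water.

Spend the two days on unrestrained pilots of both faces at the lowest and highest concentrations, using production settings for as many tens of nanoseconds as you can get. Follow the number of crystalline molecules, the order of the slab interior and the concentration away from the surface. If the interiors stay ordered and the drift extrapolates to intact slabs and distinct concentrations at 300 ns, submit as planned. If the surfaces retreat too quickly, shift the concentrations upward and repeat the pilot. If the interior loses its structure, or rapid dissolution persists at any practical concentration, hold the batch and change the urea parameters.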